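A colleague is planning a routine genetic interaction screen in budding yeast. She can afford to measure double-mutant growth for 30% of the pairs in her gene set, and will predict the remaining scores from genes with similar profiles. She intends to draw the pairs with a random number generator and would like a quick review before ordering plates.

Drawing pairs at random is the usual choice, but its advantage at about 40% missing or less can reverse once half are missing. In artificially thinned yeast secretory data, a random reference panel crossed against every gene then predicts better, though the outcome varies between labs.

She should pencil in a panel of 16% of her genes, which uses the same number of crosses. First, she should hide 70% of a comparable dense map under each design, impute, and correlate predictions with hidden scores, redrawing 30 times. She should take the consistent winner, or the cheaper design if they tie.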